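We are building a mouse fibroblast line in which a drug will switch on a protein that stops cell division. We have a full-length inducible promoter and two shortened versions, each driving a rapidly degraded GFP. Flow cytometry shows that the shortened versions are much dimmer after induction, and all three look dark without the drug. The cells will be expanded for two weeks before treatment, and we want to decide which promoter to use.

Start from how the signal arises. At steady state, fluorescence is F = A + cs/(d + g), where A is autofluorescence, c is brightness, s is synthesis rate, d is degradation rate and g is dilution by growth. Rapid degradation pushes weak synthesis into the background, so dark cells prove little.

Next, write uninduced synthesis as induced synthesis times the fraction escaping repression. Truncation can lower the first factor while raising the second, so their product can rise. In raffinose-grown yeast, GALL leaks more than full-length GAL1 despite roughly 50-fold lower induced output, probably because it breaks the Gal4 site pair needed for full Gal80 repression. Whether your truncations behave similarly must be measured.

Integrate each promoter as a verified single copy driving stable GFP, and measure it in the actual expansion medium. Subtracting matched reporter-free cells removes A, and dividing by one common reference cancels c and, at similar growth rates, g:

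Leak = (uninduced signal − background)/(fully induced full-length signal − its background).

Choose the lowest leak with adequate induction, then check that the final line divides normally without the drug.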